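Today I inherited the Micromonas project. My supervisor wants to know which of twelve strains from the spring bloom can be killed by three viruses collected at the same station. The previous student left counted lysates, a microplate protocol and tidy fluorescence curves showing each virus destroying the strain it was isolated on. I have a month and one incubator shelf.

Those curves only show that the protocol works on very susceptible hosts. In Ostreococcus, less susceptible strains can look untouched in liquid yet clear in soft agarose, and now and then it goes the other way. I don't know how far that carries over to Micromonas, and extra wells won't tell me. I need all thirty-six pairs in both formats.

First I'll check that each strain grows in 0.15% agarose. Any that won't will get several doses in liquid and a conclusion limited to liquid.

Then I'll split each exponential culture between lawns and wells, keeping lysate, light and temperature the same. Lawns get duplicate 3 µl spots and a reading at seven days. Wells get roughly 10^6 cells and 10^7 particles per ml, with fluorescence compared against controls for fifteen days.

That leaves time to repeat disagreements with a dilution series. I want to see isolated plaques before treating a cleared spot as propagation. My supervisor will get separate plate and liquid columns, with persistent differences labelled assay-dependent.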